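## When a null AAV looks underdosed

When you check AAV delivery by in situ hybridization against a shared WPRE sequence, you would expect similar signal from titer-matched null and coding vectors, and more from a higher dose. Yet a null vector gives lower signal density than its α-synuclein counterpart, even at 1.5 times the dose. Judged by eye, the null signal is more punctate, whereas the α-synuclein vector's signal fills more of each cell.

The α-synuclein vector gives the stronger signal despite the damage it causes. With 3 µl at 2.5 × 10^12 vector genomes/ml, expect to lose about 60% of nigral tyrosine hydroxylase-positive neurons, against almost none with a dose-matched null.

This holds for chromogenic RNAscope in rat midbrain six weeks after injection of self-complementary AAV5-CBh vectors, where the null carries a constitutive transport element (CTE). Whether it extends to other vector pairs, lots, tissues or time points isn't established, so check your own pair.

## What weak WPRE signal could mean

One guess is that transcripts without a complete open reading frame stay in the nucleus or decay faster. Alternatively, the CTE or noncoding insert could lower RNA levels, or the null preparation could be less potent. Low potency would mean a real transduction shortfall, so use checks that separate delivery from RNA abundance.

## Checking delivery before changing the dose

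Start by matching stocks with droplet digital PCR, and confirm that replicate dilutions give consistent titers. This sets the input dose but does not remove the signal gap. Do not assume that extra null vector is harmless. Some gliosis appears at 1.5 times the dose, although an increase over the matched dose isn't established.

In sections, start by judging anatomical spread rather than density. By eye, the null's spread agrees with its higher dose even when its density does not. You can tell this approach is working if signal covers the target region and its extent follows dose.

Spread could miss a weak preparation, so also inject a few animals with titer-matched vectors and compare WPRE signal with tissue vector DNA before degeneration begins. Equal DNA supports equal delivery, though it does not show that every genome is active.

If signal and DNA are both similar between vectors, the usual density comparison remains reasonable for your pair at that time point. If the null yields less DNA, the usual suspicion of underdelivery is right, and you should check the lot and the injection. If the null gives weaker signal with equal DNA, keep the dose and stop using signal density to compare delivery.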